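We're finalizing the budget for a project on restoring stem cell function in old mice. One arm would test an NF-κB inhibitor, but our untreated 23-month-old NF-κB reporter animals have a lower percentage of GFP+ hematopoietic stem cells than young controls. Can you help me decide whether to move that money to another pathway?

Ordinarily, fewer positive cells would argue against inhibition, but that percentage can fall while signaling rises. Weak activity may escape detection, and highly activated old stem cells may differentiate and go uncounted.

Before reallocating, compare fresh young and old samples for stem/progenitor phospho-p65 and stem cell Il6 mRNA, IL-6R and TLR4. If these increase, your rationale stands. Then check reporter induction with LPS plus Pam3CSK4, and replate GFP+ versus GFP− stem cells. Normal induction with a steeper GFP+ replating loss in old mice would suggest, without proving, that activated cells are leaving.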